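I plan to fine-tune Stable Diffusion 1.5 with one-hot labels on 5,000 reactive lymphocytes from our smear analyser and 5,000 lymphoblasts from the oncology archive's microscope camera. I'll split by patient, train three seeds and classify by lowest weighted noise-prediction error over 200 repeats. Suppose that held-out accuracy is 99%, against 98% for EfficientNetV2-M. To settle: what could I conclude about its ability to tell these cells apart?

You could conclude almost nothing about its ability to distinguish the cells. Every reactive lymphocyte comes from the analyser and every lymphoblast from the archive camera, so colour balance, background, resolution or compression alone could give 99%. Noise-prediction error is summed over the image and will reward those cues readily. Splitting by patient preserves the confounding, while seeds and repeats only reduce random variation. EfficientNetV2-M has the same shortcut, so the one-point lead says nothing dependable about morphology either. Image both classes on the same device with matched staining, ideally retrain on those images, and test on new patients. Until then, the score may simply measure recognition of the image source.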